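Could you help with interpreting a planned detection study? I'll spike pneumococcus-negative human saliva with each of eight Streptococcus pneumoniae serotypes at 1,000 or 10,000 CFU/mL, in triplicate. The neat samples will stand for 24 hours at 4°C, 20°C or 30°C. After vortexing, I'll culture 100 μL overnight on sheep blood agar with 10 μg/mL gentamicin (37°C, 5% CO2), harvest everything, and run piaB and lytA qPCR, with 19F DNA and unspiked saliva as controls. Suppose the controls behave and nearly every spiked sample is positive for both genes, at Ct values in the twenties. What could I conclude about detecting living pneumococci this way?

Each plate receives the equivalent of about 100 or 1,000 CFU from the original spike. After harvesting and extraction, typically around a percent or less of that material enters a reaction. Without multiplication, you would have roughly a few to a few tens of genome copies at most, giving Ct values in the mid-thirties or no signal. Values in the twenties imply roughly a thousand copies or more, so leftover DNA from a dead inoculum can't account for them. The pneumococci must have multiplied.

A day in unpreserved saliva could kill some of them or let oral bacteria gain ground, particularly at the warmer temperatures. For that to change your conclusion, however, the losses would have to be severe enough to produce weak or negative results, most obviously at the lower dose. In the outcome you describe, nearly everything is clearly positive. Death and competition work against detection and can't have created those positives, and gentamicin suppresses much of the competing flora once the sample is plated. Any losses were evidently small enough for the method to tolerate.

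The identity of the signal is also well supported. Both piaB and lytA are present, the unspiked saliva is negative, and the 19F DNA confirms that the assays work. Because growth on a plate eventually levels off, the Ct values are best read as evidence of detection, without converting them to a percentage surviving. Report the fraction positive by serotype, dose and temperature, including the occasional misses.

You could conclude that culture enrichment followed by piaB and lytA qPCR reliably detects living pneumococci of these eight serotypes in saliva spiked at as little as 1,000 CFU/mL, even after 24 hours without preservative at 4°C, 20°C or 30°C.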